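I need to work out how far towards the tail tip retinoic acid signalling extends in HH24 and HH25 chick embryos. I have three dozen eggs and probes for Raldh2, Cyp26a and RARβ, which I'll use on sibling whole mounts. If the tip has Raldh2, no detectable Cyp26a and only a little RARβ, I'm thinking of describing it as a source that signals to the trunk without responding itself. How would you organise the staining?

What stands out is that your supposedly unresponsive tip would express the enzyme that makes retinoic acid while lacking transcripts for the one that degrades it. That combination is normal in the chick tailbud by HH24, and signalling is active there. RARβ nevertheless stains weakly, so the place where it fades cannot be taken as the edge of the response.

Add a fourth group of siblings and probe them for Crabp2. This target gives a distinct tailbud pattern, which diminishes in most specimens when retinoic acid receptors or synthesis are inhibited from HH19-22. Process the four groups together, then section the Crabp2 tails sagittally and compare their staining with the Raldh2 domain.

Look for activity in the mesoderm progenitors. You should also see Crabp2 in the neural part of the chordoneural hinge, although its dependence on retinoic acid at that particular spot is not established. Keep RARβ for the trunk neural tube, drop the idea of an unresponsive source, and draw your qualitative map of the tip from Crabp2.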